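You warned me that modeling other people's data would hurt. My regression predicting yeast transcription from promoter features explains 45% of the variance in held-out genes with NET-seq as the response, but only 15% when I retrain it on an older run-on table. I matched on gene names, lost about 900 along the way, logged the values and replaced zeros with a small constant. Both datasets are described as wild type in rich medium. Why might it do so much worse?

Most likely the run-on table is noisier and carries biases that promoters can't predict, though your zeros could also do much of the damage. I'd check these, quickest first:

- Logged replacement zeros can become huge outliers. Refit without them, and treat them as missing if performance recovers.
- The join may have changed your gene set. Rematch on systematic ORF names and compare both models on identical genes and folds.
- Array run-on can carry probe biases and underestimate long genes, even after genomic DNA normalization. Fit length curves to z-scored log run-on and Pol II ChIP, separately for each probe design. If run-on falls more steeply, subtract the difference between the curves and retrain. Plot the log ratio of run-on to NET-seq density against GC content too, and regress out any trend.

Then correlate the run-on replicates, if available, since that correlation roughly caps the variance explainable in a single replicate. If it's poor, keep NET-seq as your response and use run-on only as a rank check.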